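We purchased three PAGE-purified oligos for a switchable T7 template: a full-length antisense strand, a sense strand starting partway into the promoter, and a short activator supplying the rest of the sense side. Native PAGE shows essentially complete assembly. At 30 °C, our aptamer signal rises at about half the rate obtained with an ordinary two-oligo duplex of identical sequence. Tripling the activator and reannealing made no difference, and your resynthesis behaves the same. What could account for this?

The likeliest cause is that your nick is in the sense (nontemplate) strand, and half the intact rate is a reasonable result for this design. Around -12, a sense nick slows T7 transcription markedly at 30 °C, whereas an antisense (template) nick runs close to an intact duplex. Weaker polymerase binding may be why, but the mechanism is uncertain. Your gel, the activator titration and the matching resynthesis all argue against incomplete assembly or a bad batch.

For more output per template, move the nick to the antisense strand. Use a continuous sense strand spanning the docking site, promoter and transcribed region, an antisense strand with its 3′ end at -12, and an activator that covers the five upstream promoter bases and docking site. Compare early slopes with your current switch and duplex, including activator-free controls, since the gain may differ if your present nick is at another position.

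Two details of the current design could add to the penalty:

- The junction may have a one-base gap or overlap, which a native gel would miss. Align all three sequences and confirm that the activator's 3′ end sits immediately beside the sense strand's 5′ end.
- The activator may be fraying if it is short or ends right at the promoter's AT-rich upstream edge. Extending it and the antisense strand upstream with some GC pairs would stabilize it.

To test the nick directly, phosphorylate the sense strand with T4 polynucleotide kinase, assemble the template, and treat half with T4 DNA ligase. Confirm ligation on a denaturing gel, then compare initial slopes with your ordinary duplex at equal concentration and in matched buffer. Recovery after ligation identifies the junction as the cause, while failure to ligate suggests a gap or overlap. If it ligates but stays slow, recheck the template concentrations, ideally using the same antisense stock for both constructs.

If the off state is dark and you'd rather keep these oligos, try twice the template and activator, or more polymerase, checking that leak stays acceptable. Running at 37 °C should also raise the rate if the activator remains bound. You could also try moving the nick a base or two upstream, accepting that a more complete promoter may leak more.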